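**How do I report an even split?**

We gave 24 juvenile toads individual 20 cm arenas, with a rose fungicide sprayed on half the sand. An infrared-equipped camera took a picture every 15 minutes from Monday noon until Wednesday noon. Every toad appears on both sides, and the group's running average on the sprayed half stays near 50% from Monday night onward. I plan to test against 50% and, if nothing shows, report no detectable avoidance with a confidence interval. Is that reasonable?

Yes. An even split is misleading when it comes from only the first hour or so, before toads have moved around or picked resting places. Your pictures span 48 hours, including two nights, and the estimate is stable, so that concern does not apply. Go ahead with the analysis you planned.

1. Classify each picture as sprayed, clean or boundary. A 2.5 cm strip along the dividing line is a suitable boundary for your arenas, and those pictures are left out.
2. Work out 100 × sprayed pictures / (sprayed pictures + clean pictures) for every toad. Your sample size is the 24 animals, since pictures of the same toad are not independent.
3. Apply a Wilcoxon signed-rank test against 50%. With one product and one planned comparison, there is no need for a false discovery rate adjustment.
4. Give the estimate with its 95% confidence interval. The Hodges–Lehmann estimate and interval go naturally with this test. Show the individual values too, because toads often differ widely.
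5. Include hourly and cumulative occupancy plots, and mention that every animal used both halves.

The gaps between pictures are no reason to repeat anything. Over a recording this long, quarter-hourly positions give almost the same mean as continuous tracking, although a borderline effect can be a little harder to detect. Just do not calculate distance moved from them, as you cannot see the paths taken between pictures.

If the test is not significant, write, "No avoidance of freshly sprayed sand was detected over 48 hours," followed by your estimate and interval. You can read that interval in the ordinary way. If it is narrow and near 50%, it is evidence against strong average avoidance across those two days. If it is wide, say which effects remain possible. Keep the conclusion to this species, product and substrate, and remember that a toad's willingness to sit on a surface does not show that the surface is harmless.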